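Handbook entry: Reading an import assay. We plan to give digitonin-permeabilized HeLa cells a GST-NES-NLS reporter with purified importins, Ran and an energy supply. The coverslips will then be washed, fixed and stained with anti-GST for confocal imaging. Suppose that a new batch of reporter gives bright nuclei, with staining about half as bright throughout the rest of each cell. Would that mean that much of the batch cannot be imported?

That image would not be grounds for rejecting the batch. This assay can show cytoplasmic background while import is working, probably because cargo sticks non-specifically to what remains of the cytoplasm. A trace of Triton X-100 lowers the background, so repeat the assay as follows.

1. Add Triton X-100 to the import mix at a final 0.01%, for example 1 µL of a 1% stock per 100 µL of mix. This is the step that matters most. Leaving out all detergent seems safer, but nuclei still accumulate cargo and exclude antibodies at this dose. Add it to any export mix too.

2. Load 1 µM reporter with purified factors for 60 minutes at room temperature. The benefit is known under these conditions, whereas cytosol or a warmer or longer incubation would need checking first.

3. Alongside, run one coverslip without blocker and one with 1% BSA. Look for cytoplasmic staining that drops while nuclear staining holds, and expect some background to remain. Triton is slightly better by eye, but BSA is a reasonable fallback. Use the full 10 mg/mL, since you cannot assume that 0.1% will do.

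4. After the full incubation, stain a spare Triton coverslip for the intranuclear protein PARP, omitting the usual detergent step during staining. Its nuclei should be blank. Include a coverslip treated with 0.25% Triton, which lets antibodies in, to show that the stain works.

5. Confirm that unfixed nuclei exclude a dextran about the size of the reporter, because the PARP stain tests only the barrier to antibody-sized molecules. If dextran enters only with Triton, lower the dose or change to BSA.

If Triton leaves the background unchanged, return to a detergent-free mix. If it lowers the background and the nuclei pass both checks, keep it in and judge the new batch by its nuclear accumulation beside a trusted batch.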